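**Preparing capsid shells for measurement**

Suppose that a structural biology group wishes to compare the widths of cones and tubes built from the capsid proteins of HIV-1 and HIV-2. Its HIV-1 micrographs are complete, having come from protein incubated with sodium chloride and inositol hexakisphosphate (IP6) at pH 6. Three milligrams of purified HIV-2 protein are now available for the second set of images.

Related proteins need not share an assembly buffer. Sodium chloride appears to inhibit HIV-2 capsid assembly, and neither IP6 nor concentrations up to 3 M can be counted on to overcome this. Glutamate at 1 M brings on turbidity within minutes.

The group should therefore prepare reactions containing 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES, introducing the protein last at about 5.2 mg/mL. The pH should be 7.0. Although mildly acidic buffer gives HIV-1 cones, it directs HIV-2 largely into small spheres, leaving few cones or tubes to measure. Following an hour at 37 °C, a 3.5 µL drop is left on a grid for 90 seconds, and the grid is washed and stained with 2% uranyl acetate.

Glutamate also changes the shape of HIV-1 particles, so a fair comparison needs additional HIV-1 images in the same buffer. These recommendations rest on limited evidence, and results elsewhere are mixed. A small pilot in each salt, examined under the microscope, should come before committing the whole supply.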